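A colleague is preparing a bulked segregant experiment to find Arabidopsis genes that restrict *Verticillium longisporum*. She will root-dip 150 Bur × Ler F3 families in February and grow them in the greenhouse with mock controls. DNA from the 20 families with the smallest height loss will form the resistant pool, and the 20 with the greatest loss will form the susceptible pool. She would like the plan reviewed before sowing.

Build the pools from measured colonisation. Plate shoot tips when the first siliques mature, and rank families by the percentage yielding fungus. Record inoculated over mock height and days to maturity in mocks as separate traits. Keep the *erecta* dwarfs, since the strongest colonisation locus lies near that gene.

Pooling by height loss would tend to put more colonised families in the resistant pool, because in winter they are, on the whole, less stunted. Colonisation and inoculated height also map to different regions. The reversal seems to arise because slow families are both less colonised and more stunted.

Are pools chosen by plating certain to reveal resistance genes? No. They will contrast the right trait, but the low-colonisation pool will probably develop more slowly too, so a peak could reflect development or a linked resistance gene. Matching the pools for maturity could hide such a gene.

She should sequence the unadjusted colonisation extremes, use the maturity records to interpret the peaks, and leave height out of the selection unless stunting proves to rise strongly with colonisation.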